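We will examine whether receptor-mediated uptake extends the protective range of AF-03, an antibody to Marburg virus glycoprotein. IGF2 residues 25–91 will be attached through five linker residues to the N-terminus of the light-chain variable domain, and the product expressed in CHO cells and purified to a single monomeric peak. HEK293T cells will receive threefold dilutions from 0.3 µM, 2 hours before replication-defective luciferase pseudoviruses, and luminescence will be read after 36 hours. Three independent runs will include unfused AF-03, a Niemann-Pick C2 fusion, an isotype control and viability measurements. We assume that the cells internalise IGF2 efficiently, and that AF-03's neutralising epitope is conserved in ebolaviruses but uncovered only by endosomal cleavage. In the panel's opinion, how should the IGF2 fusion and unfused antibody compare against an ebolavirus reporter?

I start with what makes the light: luciferase expressed after successful entry into living cells. Could IGF2 lower that signal without any neutralisation? It can alter growth and receptor traffic, but mimicking strong protection would take a severalfold loss of signal, which seems unlikely from a growth factor, and the viability measurements would reveal cell loss. If delivery achieved nothing, I would expect the fusion to sit near the unfused and isotype curves.

I also wonder whether a tag five residues from the variable domain could obstruct binding. The light-chain N-terminus lies beside the binding loops, but it commonly tolerates fusions, and mature IGF2 has only 67 residues. A modest affinity loss would shift the curve. Erasing the advantage would take a severe loss, because the unfused antibody cannot bind this epitope outside the cell and reaches endosomes only inefficiently.

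Given the assumptions, I expect the IGF2 fusion to inhibit the ebolavirus reporter dose-dependently and clearly outperform unfused AF-03, which should be weak or inactive. Uptake through the cation-independent mannose-6-phosphate receptor puts the fusion where cleavage exposes its epitope. The Niemann-Pick C2 fusion should act similarly, although I cannot rank the two fusions in advance.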